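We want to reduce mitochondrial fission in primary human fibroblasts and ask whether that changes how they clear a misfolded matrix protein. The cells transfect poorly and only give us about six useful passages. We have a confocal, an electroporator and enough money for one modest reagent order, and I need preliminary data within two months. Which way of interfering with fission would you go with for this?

I'd knock down DRP1 (DNM1L) with siRNA delivered by lipid. Fibroblasts that resist plasmids usually take up siRNA well, and it is cheap and needs no selection passages.

1. Order two independent siRNAs, a non-targeting control, RNAiMAX and, if you can't borrow one, a DRP1 antibody. Freeze early-passage cells meanwhile.
2. Reverse transfect at 10 to 20 nM. At 72 hours, look for roughly 80% protein loss and elongated networks with MitoTracker. Electroporate the siRNA if delivery is poor.
3. Start the clearance assay around 72 hours, ideally by switching off expression or pulse labelling, since cycloheximide itself causes hyperfusion. If the substrate needs introducing, electroporated mRNA is usually gentler than plasmid.
4. Measure soluble and insoluble substrate over time, normalized to time zero. Check membrane potential with TMRM, since reduced import could resemble faster clearance, and count cells to account for dilution by growth.

Allow three weeks for delivery and optimization, leaving five for three replicates at matched passages.

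Losing fission also leaves fusion unopposed, which in yeast creates nets that can concentrate matrix aggregates. This may not hold in fibroblasts, so check whether your substrate collects in hyperfused regions. If it does, a later control is partial mitofusin knockdown alongside DRP1 to bring the shape closer to normal.

Inducible lentiviral DRP1 K38A is better for chases lasting beyond a few days, if you already have virus facilities. Electroporated Cas9 ribonucleoprotein is a fallback for inadequate knockdown, but uses up passages. Avoid Mdivi-1, which inhibits complex I and is unreliable against human DRP1. To separate proteolysis from lysosomal clearance, include a short bafilomycin A1 treatment.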